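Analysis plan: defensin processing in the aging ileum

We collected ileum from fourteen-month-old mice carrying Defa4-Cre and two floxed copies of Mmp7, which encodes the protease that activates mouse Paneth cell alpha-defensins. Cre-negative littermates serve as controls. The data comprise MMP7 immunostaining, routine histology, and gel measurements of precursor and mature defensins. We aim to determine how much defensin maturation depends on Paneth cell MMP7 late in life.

These gel patterns arise because Paneth cells make defensins as precursors, which MMP7 cleaves. Removing the enzyme should shift the tissue signal toward the precursor bands.

Age can complicate work with this driver when the deleted gene specifies several lineages. With Atoh1, older mice can lose goblet and enteroendocrine cells as well as Paneth cells in the small intestine, while the colon is spared. Our floxed gene, however, encodes a processing enzyme that none of those lineages needs in order to form. Even wider recombination would not remove them, so the standard genotype comparison is appropriate.

We will confirm loss of MMP7 staining in Paneth cells and review the routine histology. With genotype concealed, we will calculate each animal's mature fraction as mature defensin signal divided by the sum of mature and precursor signals. We will report the difference between genotypes with a 95% confidence interval, treating the mouse as the unit and accounting for litter. A lower fraction will be read as impaired processing caused by MMP7 loss.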